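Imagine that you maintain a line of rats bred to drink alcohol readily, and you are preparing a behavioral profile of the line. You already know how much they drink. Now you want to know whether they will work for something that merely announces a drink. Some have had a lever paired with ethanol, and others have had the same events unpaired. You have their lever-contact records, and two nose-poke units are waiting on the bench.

Most people would install the units and trust the first test, since it suffers least from extinction, but that test can miss conditioned reinforcement by an ethanol cue. Preference may appear only in the middle sessions, or not until the fourth, and perhaps only in some animals. So plan about four daily tests.

On day zero, finish training and identify your sign-trackers, the rats that engage the lever. They may carry the whole effect.

On day one, take out the fluid port and fit both apertures. You may let everyone explore briefly, with no cue or ethanol, and use those counts to balance side preferences. Pilot the duration so that poking declines without vanishing. This habituation does not ensure a first-test effect. Indeed, masking by exploration is unproven, and the rats might simply learn gradually.

On days two through five, test without ethanol. Each of the first three active pokes earns 2.5 seconds of lever, after which it takes two pokes on average. Inactive pokes earn nothing. Run for 30 minutes from the first active poke, or stop at 60 if none comes.

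Now take active minus inactive pokes in paired rats, and subtract the same quantity in unpaired rats. Analyze group, aperture and session together, using corrected comparisons chosen in advance, including sign-trackers against other paired rats. Inspect both apertures across days, since preference can fade. Significance on Wednesday but not Thursday does not itself demonstrate change.

Record contacts with the earned lever too, remembering that they show attraction without establishing reinforcement. If you correlate sign-tracking with poking, do so within groups, because pooling can inflate the relationship.

Finally, the delay comes from one laboratory. Others, using food cues, commonly see the effect in one session and describe no habituation. Check the timing in your own line before you label it.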